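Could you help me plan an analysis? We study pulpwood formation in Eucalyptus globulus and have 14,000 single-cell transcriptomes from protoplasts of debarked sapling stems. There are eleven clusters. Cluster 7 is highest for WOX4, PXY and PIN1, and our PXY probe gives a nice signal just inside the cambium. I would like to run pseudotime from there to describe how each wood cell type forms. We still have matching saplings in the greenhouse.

Hold off on that root, because cluster 7 may be ray parenchyma, an endpoint. Debarking takes away most initials, which can leave rays ranking highest for those markers. Rays also extend through young xylem, so your probe could stain there either way. Establish the endpoints first.

1. Build references, which is where your effort matters most. Laser-microdissect and sequence all three cell types from the matching internode. Take fibers from transverse sections and visibly pitted vessels from tangential sections. Cut rays only from the middle of tangential sections, since oblique rays at the edges overlap fibers. Collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Allow roughly six times longer for rays.

2. Correlate every cluster with every reference across the transcriptome. Separately, count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Name a cluster when the two measures agree.

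3. Confirm the biology. Look for photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is compatible with rays.

4. Inspect ANT and PEAR1. If they are nearly absent, the initials and phloem probably went with the bark.

5. Trace each endpoint's upregulated genes back through the remaining clusters. Seek separate ray and fusiform origins, since similar intermediates can merge on a UMAP. Meristem gene sets should peak at the origins, and wall gene sets should climb toward vessels and fibers. Compare that order with expression in serial tangential sections, using HD-ZIP III only as support.

This approach comes from poplar, and experience elsewhere is mixed, so check whether your PXY signal follows rays in tangential sections. If cluster 7 stays ambiguous, omit the arrows. Even well-supported origins remain hypotheses without lineage tracing.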